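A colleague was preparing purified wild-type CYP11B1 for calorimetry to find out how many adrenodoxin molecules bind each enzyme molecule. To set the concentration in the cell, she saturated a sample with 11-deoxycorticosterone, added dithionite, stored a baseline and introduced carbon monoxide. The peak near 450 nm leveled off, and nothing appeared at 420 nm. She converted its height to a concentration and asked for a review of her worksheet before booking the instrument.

Repeat the measurement with 5 mM Cymal-5 replacing the steroid, and follow it in absolute spectra. Saturating substrate is not enough to make dithionite reduce all of CYP11B1. Whatever stays ferric binds no CO and cancels out against the stored baseline, so a steady, tidy difference peak can represent only part of the sample. An enzyme concentration entered too low would inflate the fitted number of adrenodoxin molecules per enzyme.

The repeat should go as follows.

1. Make two room-temperature samples of about 1 µM in 50 mM potassium phosphate at pH 7.4, with 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Use 1 cm cells and scan against a matched protein-free blank after each addition.
2. Bring the first to 5 mM Cymal-5, which permits full conversion of wild-type enzyme. Add a few grains of fresh dithionite and save the spectrum.
3. Bubble CO gently in a hood and scan until the 448 nm band is at its tallest. A remaining band near 392 nm means incomplete reduction, while one at 420 nm suggests inactive P420.
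4. If conversion is complete, subtract the saved spectrum. The stock concentration in µM equals (ΔA450 − ΔA490) × dilution factor / 0.091.
5. Leave the second sample unreduced and add 400 µM 11-deoxycorticosterone. Confirm that its peak lies near 392 nm and that extra steroid changes nothing. The stock concentration in µM equals A393 × dilution factor / 0.096.
6. Compare the answers. If reduction stalls or P420 grows, regard the CO result as a minimum and adopt the ferric result. The latter uses a general P450 coefficient and may count inactive heme, so it needs pure protein and a clean shift.

The original figure cannot be rescued with a standard multiplier because the typical shortfall is not established. Keep Cymal-5 out of the calorimeter, since it may bind like a substrate.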